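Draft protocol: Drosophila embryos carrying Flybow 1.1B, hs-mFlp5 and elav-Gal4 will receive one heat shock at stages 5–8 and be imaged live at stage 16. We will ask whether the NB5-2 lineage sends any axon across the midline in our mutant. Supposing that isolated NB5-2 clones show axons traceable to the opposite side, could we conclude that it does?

Comments: A clone stands in for a lineage here, and a label that takes hold late shows only part of a family. Flybow appears to recombine after neuroblasts delaminate, often after their first division, so an early shock misses many first-born neurons and undersamples late lineages. Surveys therefore need a separate stage 11 cohort.

Those omissions would undermine a total count or a claim of absence. Your conclusion rests on an axon that is present, and leaving its siblings unmarked cannot make it cross. You could draw that conclusion, so proceed as drafted.

1. Collect for one hour at 25°C.
2. Shock at 2.5–3.5 hours, starting with 28 minutes at 37°C.
3. Hold at 14.5°C for 16–18 hours, then at 25°C for 5.5 hours.
4. Image, and trace each crossing axon to its cluster.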